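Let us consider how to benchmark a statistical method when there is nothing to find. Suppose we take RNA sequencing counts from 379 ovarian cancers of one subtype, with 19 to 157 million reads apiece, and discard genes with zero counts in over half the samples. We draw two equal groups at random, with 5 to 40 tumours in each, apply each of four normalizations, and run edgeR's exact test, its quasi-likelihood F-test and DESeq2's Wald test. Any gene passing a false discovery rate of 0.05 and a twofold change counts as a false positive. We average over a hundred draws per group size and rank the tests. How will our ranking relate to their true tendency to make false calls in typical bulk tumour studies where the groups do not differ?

When we draw both groups at random from one pool, no gene can differ systematically between them, so every call is false by construction. The counts nevertheless keep the features that make tumour data difficult, including variable purity, correlated genes and occasional extreme values. We are therefore measuring how each test copes with real departures from its model, which a negative binomial simulation would miss.

We might wonder whether sequencing depth drives the result, so that shallower libraries would reorder the tests. For that to happen, counting noise would have to be a major part of the variation in the genes being called. The squared coefficient of variation of a count is approximately one over its mean plus the biological dispersion. For a gene averaging 100 reads, the first term is 0.01, whereas dispersion among tumours is roughly 0.2 or more. Halving the depth moves the total only from about 0.21 to 0.22. Genes with just a few reads are more sensitive, but a gene expressed very highly in a handful of tumours, a common source of false calls, remains extreme at either depth. Moreover, all three tests account for library size, random assignment favours neither group, and 19 to 157 million reads already covers the depths of most bulk tumour studies. Depth is thus unlikely to change the order.

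Our ranking should be a good guide to the tests' true relative tendency to make false calls in typical bulk tumour studies, at these group sizes and with these significance and fold-change thresholds. A hundred draws should reveal substantial differences, and we can treat tests whose averages lie within sampling error as tied. A test that consistently makes fewer calls here, for a given group size and normalization, is one we can expect to make fewer in comparable studies with nothing to find.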